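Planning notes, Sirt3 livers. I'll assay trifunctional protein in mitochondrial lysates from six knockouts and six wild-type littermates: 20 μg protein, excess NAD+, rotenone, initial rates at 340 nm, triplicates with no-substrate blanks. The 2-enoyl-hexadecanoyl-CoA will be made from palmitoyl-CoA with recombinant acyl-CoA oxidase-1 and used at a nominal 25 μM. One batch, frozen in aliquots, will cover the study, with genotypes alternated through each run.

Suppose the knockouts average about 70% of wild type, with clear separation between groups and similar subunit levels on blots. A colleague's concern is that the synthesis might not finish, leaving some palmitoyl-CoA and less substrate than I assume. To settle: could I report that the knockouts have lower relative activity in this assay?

Leftover palmitoyl-CoA would lower the true substrate concentration, and as a long-chain acyl-CoA it could also partly inhibit the enzyme. To create a genotype difference, though, it would have to affect the groups unequally. Every well gets the same batch and the same amount of protein, and genotypes are alternated, so both groups face the same mixture. Incomplete conversion could depress absolute rates, but it is an implausible source of a clean 30% gap in initial rates.

So yes, I can report that knockout activity is about 70% of wild type in this assay, despite similar subunit levels. I'll average the blank-corrected triplicates, compare six animals per genotype, and give the substrate as nominally 25 μM.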